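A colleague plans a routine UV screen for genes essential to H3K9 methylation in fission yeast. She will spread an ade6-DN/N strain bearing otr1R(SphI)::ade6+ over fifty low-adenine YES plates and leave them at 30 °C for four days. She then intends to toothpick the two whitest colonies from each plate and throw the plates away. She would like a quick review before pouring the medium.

Pick colonies that match a clr4∆ control with the same reporter and ade6 allele, and save whiter ones separately. Losing all H3K9 methylation leaves this deletion strain pink, whereas a missense strain becomes paler, so the plan would throw away its intended targets. Greater whiteness does not imply greater loss.

Since findings differ across labs, she should first grow that control beside the parent and a native ade6+ strain, taking all pale colonies if it is not clearly pinker than ade6+. Only candidates confirmed by reporter RT-qPCR should advance to mapping.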